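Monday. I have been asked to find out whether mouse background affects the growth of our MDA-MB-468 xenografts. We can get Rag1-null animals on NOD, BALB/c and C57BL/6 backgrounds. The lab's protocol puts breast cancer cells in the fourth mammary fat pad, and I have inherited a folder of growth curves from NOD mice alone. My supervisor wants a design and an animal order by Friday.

Above all, I need to randomize each strain between two sites, fat pad and subcutaneous flank. If I follow our protocol and get overlapping curves, I won't know whether the strains differ elsewhere. The fat pad can conceal background effects that show in the flank. Moving everything to the flank won't do, since a stromal gene's effect can show only in the fat pad. This knowledge rests on MDA-MB-231, so I'll pilot both sites with our line for timing and variance.

I'll use age-matched females and one cell preparation, starting at 2.5 million cells in 100 µL of PBS, without Matrigel if they engraft. I'll track length × width²/2 for about four weeks and compare before tumors pass roughly 500 mm³.

My model for log volume needs strain, site, time, their interactions and a random mouse effect. I'll test strain by site directly and give ratios with confidence intervals per site. NOD against C57BL/6 in the flank will check the assay's sensitivity. Any null gets written up with its site, dose and time attached.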